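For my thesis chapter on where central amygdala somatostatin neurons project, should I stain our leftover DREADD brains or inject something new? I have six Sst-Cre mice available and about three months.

I'd inject the six mice, and stain the leftover brains this week as a preview, provided they are Sst-Cre with a Cre-dependent DREADD in central amygdala. A DREADD-mCherry fusion shows where the receptor accumulates, and some axons may carry too little to detect even after amplification, so the map can look narrower than it is. It also won't reliably separate terminals from passing fibers.

1. Order the tracer now. I'd use a Cre-dependent AAV expressing membrane GFP and synaptophysin-mRuby, which labels axons and boutons in different colors. Plain Cre-dependent EGFP is a good substitute if it's already in the freezer and you only need axon routes.

2. In week one, stain every fourth 40 µm section from your three or four best brains with anti-RFP at about 1:1000, or anti-HA if that's the tag. Start with any mCherry-only controls, since the unfused reporter fills axons. Check injection sites first, because neighboring basolateral amygdala and striatum also contain Sst neurons.

3. By week three, inject unilaterally with 50 to 100 nL at a few times 10^12 vg/mL. Start near AP -1.2, ML 2.8 and DV -4.6 mm from bregma, adjusting from your old placements. Infuse over five minutes and wait ten before withdrawing. Use all six, aiming for three or four clean hits.

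4. Perfuse four weeks later, postfix overnight and section through the medulla. Nick one hemisphere so you can tell the sides apart. A PKC-delta stain helps outline the lateral division.

5. Spend weeks eight to ten imaging and measuring bouton density by atlas region, leaving a couple of weeks for writing. Look especially at the bed nucleus of the stria terminalis, substantia innominata, lateral hypothalamus, lateral substantia nigra, periaqueductal gray, parabrachial nucleus and solitary nucleus.

The leftovers alone are enough if they include three well-confined mCherry-only controls matching your DREADD injections and you mainly want to show where the neurons you manipulated project. They're also your fallback if the new injections miss, but report fusion staining as receptor location and leave unlabeled targets open. If the chapter hinges on one target, spend the six mice on retrograde tracing from there instead.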